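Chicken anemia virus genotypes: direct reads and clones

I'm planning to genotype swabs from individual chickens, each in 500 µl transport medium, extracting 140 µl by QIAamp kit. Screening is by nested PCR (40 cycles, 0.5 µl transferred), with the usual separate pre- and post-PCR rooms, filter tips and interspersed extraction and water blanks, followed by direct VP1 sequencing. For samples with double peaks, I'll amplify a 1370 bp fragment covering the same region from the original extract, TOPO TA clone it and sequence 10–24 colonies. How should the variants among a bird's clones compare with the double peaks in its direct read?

A direct read superimposes the sequences of all the abundant templates, so a bird carrying two strains gives double peaks wherever they differ. Each clone comes from a single molecule and gives one base at each of those positions, also revealing which bases belong together.

Nested PCR is sensitive enough that carryover could make one strain look like two. Here, though, separate rooms and filter tips make that unlikely, and the interspersed blanks should reveal any recurring contamination. The clones also come from a fresh amplification of the original extract, so a stray product entering the nested reaction would not be passed on to them. With clean blanks, there is no good reason to expect contamination to drive the pattern.

The proportions will be approximate because you are sampling few colonies. A variant making up 20% of the molecules would be missed roughly one time in ten with 10 clones, but less than one time in a hundred with 24. An isolated change in one clone will usually be a polymerase error, and an occasional clone may be a PCR chimera of the two sequences.

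You should therefore expect the clones to fall into two, or occasionally more, recurring VP1 variants that differ at the double-peak positions and carry the same alternative bases. The commoner variant should usually match the taller peaks, and overlaying the variants should recreate the bird's direct read.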